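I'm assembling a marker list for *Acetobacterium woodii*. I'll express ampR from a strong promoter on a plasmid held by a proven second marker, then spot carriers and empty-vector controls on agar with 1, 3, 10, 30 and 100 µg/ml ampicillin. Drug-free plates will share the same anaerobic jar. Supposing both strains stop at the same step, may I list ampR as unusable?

With an anaerobe one thinks first of oxygen, but your drug-free plates will reveal any leak that prevents growth.

My concern is that the verdict is wider than the test. A negative from a single compound on a single medium says little about its relatives, and widely spaced doses can straddle a real difference. You would be judging the whole gene on five ampicillin plates, and your readers might abandon a marker that works.

A gene that fails this way can still select with a related drug or in liquid. In another acetogen, *Eubacterium limosum*, ampR is ineffective on ampicillin agar but protects in broth, and selects on carbenicillin agar at about 15–25 µg/ml, neatly between two of your steps. The cause is unknown, so for your organism this is only grounds to check.

For now, you could write "no selection on ampicillin agar at these doses; carbenicillin and broth untested". To go further, titrate both drugs, on plates and in liquid, at 0.5, 1, 5, 10, 15, 20, 25, 35 and 50 µg/ml. Where the strains stop together, subdivide the interval below, and report each drug and medium separately.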